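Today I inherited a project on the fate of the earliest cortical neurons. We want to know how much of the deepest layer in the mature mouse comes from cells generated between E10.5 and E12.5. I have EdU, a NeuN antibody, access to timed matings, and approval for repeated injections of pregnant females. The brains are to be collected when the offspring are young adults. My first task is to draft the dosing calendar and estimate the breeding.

Ordinarily I would dose every four hours throughout to catch every S phase, but that risks leaving nobody to grow up. Stillbirth and abandonment limit this design before coverage does, especially on the second day.

So I will divide the period between two groups of ICR mothers, with each intraperitoneal dose at 15 mg/kg. The E10.5–E11.5 group can have six doses at four-hour intervals, provided I budget for losing about two pups in five. That pace would cost nearly all pups at E11.5–E12.5, so the second group gets four doses at six-hour intervals.

Survival on the lighter schedule is not well measured. I will watch trial litters through nursing and, if losses are high, remove injections and lengthen the gaps.

Only then will I judge labeling. I want about five to six times a single pulse's subplate labeling at birth. In adults, I will take the proportion of NeuN-positive cells carrying EdU in the deepest layer, sampling along the rostrocaudal axis. Adding the two proportions may count some cells twice, since progenitors hand label down.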